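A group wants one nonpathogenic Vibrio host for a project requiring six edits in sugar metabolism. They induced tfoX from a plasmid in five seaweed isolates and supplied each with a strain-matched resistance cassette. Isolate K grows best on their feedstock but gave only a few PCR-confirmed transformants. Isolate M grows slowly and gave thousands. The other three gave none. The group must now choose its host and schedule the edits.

**1. What should they do before choosing?**

Retest with qstR placed downstream of tfoX in one inducible operon. DNA uptake and integration genes need both regulators, so tfoX alone can understate K's capacity 100-fold or more. Compare empty vector, tfoX and tfoX-qstR in all five isolates, using 300 ng of donor with 3 kb arms. Divide resistant colonies by viable cells and compare replicates on a log scale.

**2. Which isolate is most likely to change rank?**

K is the best candidate, because its rare transformants show that the machinery works. A large gain would suggest that QstR was limiting. M probably has little to gain, and the three negatives may stay below detection, which is one divided by the viable cells screened. Evidence for rescue is thin, so K's own retest must decide.

**3. If K improves, can they schedule simultaneous edits?**

They first need to supply an unselected edit alongside the marker under the best condition, then measure the fraction of resistant colonies carrying both. Single-marker frequency alone cannot establish how many rounds six edits will take.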